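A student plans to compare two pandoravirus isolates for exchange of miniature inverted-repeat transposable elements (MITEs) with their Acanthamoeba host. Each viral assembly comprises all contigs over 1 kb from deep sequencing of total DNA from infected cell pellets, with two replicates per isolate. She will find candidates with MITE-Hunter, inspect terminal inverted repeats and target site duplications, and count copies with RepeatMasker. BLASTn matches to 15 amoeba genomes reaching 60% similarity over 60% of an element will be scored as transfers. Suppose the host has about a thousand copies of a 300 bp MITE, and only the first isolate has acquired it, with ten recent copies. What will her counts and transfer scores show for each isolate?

The first thing I'd check is what counts as viral in these assemblies. An infected cell pellet contains amoeba DNA, and keeping every contig over 1 kb does nothing to remove it. The host genome is roughly 45 Mb against about 2 Mb for the virus. Even if infection degrades much of it and viral reads dominate, deep sequencing will probably assemble a substantial part. A 300 bp MITE is short enough to assemble with its flanks, so recovering just a tenth of the host's copies would add about a hundred, swamping the ten real ones.

Host sequence could also be misjoined into a viral contig, creating a false insertion. That should affect only a few loci at most, and spanning reads can expose it. The much larger problem needs no assembly error, because correctly assembled host contigs are simply being labelled viral.

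Her checks won't separate the two. Host copies have authentic terminal inverted repeats and target site duplications, and they will match the amoeba genomes far above the 60% thresholds. Both replicates will carry the same contamination.

I would therefore expect both isolates to show the MITE, probably in hundreds of copies and up to about a thousand, and both to score as positive for transfer. The second isolate will be a false positive, and the first isolate's ten extra copies will be lost among differences in host DNA recovery. She should first identify viral contigs by coverage, gene content and assembly connections, or sequence DNase-treated purified virions. She should avoid discarding everything that matches the host, since that would remove the real insertions too. Counting only copies with viral sequence on both sides, supported by spanning reads or junction PCR, should then give about ten in the first isolate and none in the second.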